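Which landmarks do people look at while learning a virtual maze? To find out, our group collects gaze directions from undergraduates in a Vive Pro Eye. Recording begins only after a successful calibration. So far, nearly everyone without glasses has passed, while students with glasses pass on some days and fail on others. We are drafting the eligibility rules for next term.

The usual rule would bar glasses, but that rejects trackable students. Calibration needs clear eye images, which need infrared light. Frames can sweep the headset's lower flaps over the light sources, even with the maze fully visible, and fog can blur the images. Both vary between fittings, so success varies too. It follows that you should prewarm the headset, fold the flaps away from the lenses every time, and recheck both after any failure. Informal experience suggests that most wearers will then pass, which your logs can confirm. Still allow for their lower accuracy and precision.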